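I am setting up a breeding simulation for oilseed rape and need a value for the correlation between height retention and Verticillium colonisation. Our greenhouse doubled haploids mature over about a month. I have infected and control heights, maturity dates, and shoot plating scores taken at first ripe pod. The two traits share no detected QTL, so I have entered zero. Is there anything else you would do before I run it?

Entering zero for traits with separate QTL is common, but it overlooks their shared dependence on development time. Take days to maturity in controls (D), infected height divided by control height (H), and colonisation (C). Timing alone predicts a correlation of r(H,D) × r(C,D). If slow lines are both more stunted and less colonised, that product is positive, so selecting healthy-looking lines favours fungal spread. Compare it with the observed r(H,C), and include maturity in your simulation. Estimate the signs yourself, because worse symptoms can accompany more fungus in Brassica, and greenhouse stunting may not appear in the field.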